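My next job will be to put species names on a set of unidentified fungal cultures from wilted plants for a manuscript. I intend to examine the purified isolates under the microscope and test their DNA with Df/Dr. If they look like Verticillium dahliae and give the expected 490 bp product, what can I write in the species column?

Two different fungi can give that product: V. dahliae and Gibellulopsis nigrescens. So I could be wrong even with morphology on my side. The reason is unknown, and the trouble may be particular to the one laboratory where it is known. I'll include a G. nigrescens control and keep the PCR for screening. Since these names are going into print, I'll also sequence ITS, align and trim it with reliable references, and root a tree on G. nigrescens NR_149327. The column stays empty until I see where each isolate falls.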